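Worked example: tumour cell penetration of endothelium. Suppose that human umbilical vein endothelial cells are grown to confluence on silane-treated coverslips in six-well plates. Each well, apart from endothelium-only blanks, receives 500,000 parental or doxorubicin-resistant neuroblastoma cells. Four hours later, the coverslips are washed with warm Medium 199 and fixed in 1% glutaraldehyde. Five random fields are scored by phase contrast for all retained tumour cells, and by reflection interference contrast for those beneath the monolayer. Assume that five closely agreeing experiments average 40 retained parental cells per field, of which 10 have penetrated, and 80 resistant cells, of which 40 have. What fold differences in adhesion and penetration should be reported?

A cell must attach before it can pass beneath the endothelium, so the penetrated count reflects both steps. Retention is 80 against 40 cells per field, a twofold difference. Penetrated counts are 40 against 10, a fourfold difference, but twice as many resistant cells were available to penetrate. The fractions penetrating are 40/80, or 50%, and 10/40, or 25%. The likeliest route to a wrong answer, despite clean blanks and agreeing experiments, is to call the fourfold figure penetration ability and so count adhesion twice.

Unequal proliferation would also be invisible to endothelium-only blanks. To explain doubled retention, however, the resistant line would need a whole extra doubling within four hours. With a rough doubling time of a day or more, numbers rise by at most about 12%, and the difference between lines would be smaller still. Growth cannot account for the result.

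The wash is another step the blanks cannot assess, since cells beneath the monolayer are sheltered while loosely attached ones are removed. Faster penetration could therefore contribute to retention. Cells able to penetrate will generally have attached firmly already, so a gentle wash with warm medium is unlikely to make this dominant. Adhesion here means wash-resistant retention at four hours, and it properly includes the penetrated cells. Counting only the 40 and 30 left on top would discard cells that had successfully adhered.

The resistant line should be reported as showing twofold greater adhesion (80 versus 40 cells per field) and twofold greater penetration per retained cell (50% versus 25%). The fourfold increase in penetrated cells per field can be given alongside, labelled as the combined result of those two effects.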